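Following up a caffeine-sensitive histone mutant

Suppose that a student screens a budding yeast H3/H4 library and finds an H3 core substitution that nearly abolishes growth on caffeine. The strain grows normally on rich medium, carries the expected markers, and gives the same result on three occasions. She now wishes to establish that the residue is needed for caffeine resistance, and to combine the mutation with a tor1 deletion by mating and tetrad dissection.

The decisive experiment is to make the mutation again. Repeated assays of one stock preserve any secondary mutations or ploidy changes, and marker checks detect neither. On reconstruction, a severe sensitivity may be lost altogether, or an apparently healthy mutant may prove sick without any drug.

Establish ploidy before mating the stock. A diploidized strain still mates, but with a haploid partner it forms a triploid. Most of the spores then die from unbalanced chromosome sets, which is easily misread as synthetic lethality. Measure DNA content by flow cytometry alongside known haploid and diploid cells. Alternatively, dissect a trial cross to wild type together with a control cross. Extensive death unrelated to genotype is grounds for rebuilding.

A plasmid shuffle offers a rapid preliminary test. Introduce the mutant plasmid into a haploid lacking both H3-H4 loci, and remove the wild-type plasmid that has kept it alive. Because additional plasmid copies can mask a defect, a negative result settles nothing.

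Firm conclusions require integration, which proceeds as follows.

1. Begin with a haploid that has one intact H3-H4 locus and, in place of the other, a marker different from the cassette's.
2. Transform with the marked mutant cassette, select its marker, and screen for loss of the resident marker.
3. Confirm the position by flanking PCR and the allele by sequencing.
4. Introduce the second locus deletion, and here the tor1 deletion, by crossing.
5. Construct the wild-type control by the same route. Verify ploidy and freeze all isolates without delay.
6. Assay several independent isolates in the presence and absence of caffeine.

Sensitivity is assigned to the substitution when it recurs in these isolates and cosegregates with the allele. Before that, it is described as a property of the library strain. Many phenotypes may survive this process, as too few mutants have been examined to give a failure rate. A strain already validated in this way need not be made again.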